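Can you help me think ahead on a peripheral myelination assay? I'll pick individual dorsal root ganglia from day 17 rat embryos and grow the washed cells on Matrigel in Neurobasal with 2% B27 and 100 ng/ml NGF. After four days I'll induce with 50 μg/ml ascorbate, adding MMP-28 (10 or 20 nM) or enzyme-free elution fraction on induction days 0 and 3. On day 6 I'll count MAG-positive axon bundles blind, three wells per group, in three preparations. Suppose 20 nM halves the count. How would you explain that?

A MAG-positive bundle needs both axons and glia that have begun to myelinate them, so I'd first ask which glia you are counting. Oligodendrocytes also make MAG, and could come along with fragments of spinal cord. To account for a halving, however, they would have to supply at least half the control signal. Individually picked ganglia bring abundant Schwann cell precursors and very little central tissue, and ascorbate promotes the basal lamina assembly that Schwann cells need to myelinate. Contamination on that scale is unlikely.

I'd also consider whether the protease simply leaves fewer bundles or Schwann cells to score, for example by loosening the Matrigel. The cultures have four days to establish before treatment, and the dose is modest. Damage sufficient to halve the count should show as detachment or a thinned network, so I wouldn't make it the leading explanation. A neurofilament and nuclear counterstain in the same wells would confirm that. Your enzyme-free fraction already covers the elution buffer.

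I would explain the result as added MMP-28 inhibiting or delaying the onset of Schwann cell myelination. The likeliest route is cleavage of an extracellular or cell-surface protein involved in axon-glial signalling or matrix contact, so that fewer Schwann cells switch on MAG by day 6. An intermediate count at 10 nM would strengthen that reading. The count does not identify the substrate or show that endogenous MMP-28 does the same job. A catalytically inactive version would test whether proteolysis is required, and a later MBP stain would distinguish a delay from a lasting block.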